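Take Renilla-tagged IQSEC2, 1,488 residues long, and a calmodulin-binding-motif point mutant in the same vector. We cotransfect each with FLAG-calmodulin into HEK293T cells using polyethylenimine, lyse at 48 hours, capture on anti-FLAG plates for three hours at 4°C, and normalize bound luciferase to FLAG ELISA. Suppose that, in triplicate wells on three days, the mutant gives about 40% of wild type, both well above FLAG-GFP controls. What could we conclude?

Your FLAG ELISA corrects for captured calmodulin, so the main question is whether the wells were offered similar amounts of IQSEC2. Poorer transfection or survival with the mutant could lower that supply, but it would have to fall about 2.5-fold on all three days to explain the result. That is unlikely for plasmids of the same size and backbone, given comparable DNA preparations. A general loss of transfected cells would also reduce the cotransfected calmodulin, which your normalization partly offsets unless the plate is saturated.

The mutation could instead destabilize IQSEC2 itself. However, one substitution in a short binding motif of a 1,488-residue protein is much more likely to disturb that contact than to remove 60% of the soluble protein. Reading luciferase in a little input lysate would confirm this.

You could reasonably conclude that the mutation reduces, but does not abolish, IQSEC2's association with calmodulin, supporting a role for the motif in binding. The 40% describes complex recovered under your lysis, calcium and washing conditions, so it should not be converted into a 2.5-fold change in affinity.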